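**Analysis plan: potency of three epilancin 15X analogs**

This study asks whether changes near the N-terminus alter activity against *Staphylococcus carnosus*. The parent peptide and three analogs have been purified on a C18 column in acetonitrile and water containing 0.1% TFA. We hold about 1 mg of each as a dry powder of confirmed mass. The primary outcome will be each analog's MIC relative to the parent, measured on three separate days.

Before testing, all four peptides will undergo three identical cycles of dissolution in 2 mM HCl (3 mL per mg), freezing and overnight lyophilization. Only afterward will they be dissolved in sterile water and quantified. Drying alone leaves bound trifluoroacetate, which can markedly raise MICs at levels harmless to bacteria and could be mistaken for a structural effect. Because the effect's size is uncertain, reserved untreated portions will be assayed alongside at matched molarity, with replicates. An isolated twofold shift will not count as a difference.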